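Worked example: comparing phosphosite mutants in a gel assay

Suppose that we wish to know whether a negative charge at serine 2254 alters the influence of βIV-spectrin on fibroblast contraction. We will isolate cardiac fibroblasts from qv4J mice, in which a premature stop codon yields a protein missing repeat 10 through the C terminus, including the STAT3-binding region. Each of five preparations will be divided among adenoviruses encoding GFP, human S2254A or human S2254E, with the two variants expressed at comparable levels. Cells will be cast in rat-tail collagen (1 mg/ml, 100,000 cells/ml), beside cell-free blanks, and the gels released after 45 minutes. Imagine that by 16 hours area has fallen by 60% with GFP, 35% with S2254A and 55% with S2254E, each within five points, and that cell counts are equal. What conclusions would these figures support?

Fibroblasts pull on collagen fibrils, so a released gel shrinks according to the number of cells and how strongly they contract. With equal counts, and blanks to reveal any spontaneous shrinkage, area loss reports contractile activity. Alanine at position 2254 cannot be phosphorylated, while glutamate supplies a permanent negative charge.

The qv4J cells still make a truncated spectrin, and we might wonder whether this fragment creates the effects. However, it lacks both the region containing this serine and the STAT3-binding region, and it is equally present in every arm, because each preparation is split three ways. To mislead us, it would have to distinguish between two comparably expressed constructs differing at one residue, which would itself be an effect of that residue. The background therefore does not undermine the comparison.

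S2254A reduces area loss from 60% to 35%, a drop of 25 points, or about two-fifths of the control contraction. S2254E reduces it by only 5 points, which is within the stated variation. The 20-point gap between the variants is well beyond that variation, and should be analysed with preparations paired.

The figures support the conclusion that βIV-spectrin with an uncharged residue at 2254 restrains contraction in these fibroblasts, and that a negative charge there removes most or all of the restraint. This is what we would expect if phosphorylation of serine 2254 releases a brake on contraction.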